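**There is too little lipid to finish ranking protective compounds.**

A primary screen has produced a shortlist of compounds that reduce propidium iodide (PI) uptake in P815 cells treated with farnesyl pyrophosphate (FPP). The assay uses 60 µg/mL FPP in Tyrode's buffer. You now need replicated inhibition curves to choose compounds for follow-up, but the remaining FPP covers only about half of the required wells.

**Likely cause:** Tyrode's supplies the calcium needed for killing, but FPP can precipitate in it, probably inflating the dose required. Cutting replicates weakens the ranking and leaves that loss untouched.

**Remedy:** Withhold calcium until the cells have had FPP. After two calcium-free PBS washes, suspend them in 0.9% NaCl with 2.5 µg/mL PI. Incubate with compounds for 20–30 minutes and take a baseline. Mix in FPP, wait 10 minutes in every well, then bring CaCl₂ to 2 mM. Follow fluorescence relative to baseline for an hour.

First titrate FPP between 6 and 30 µg/mL. Fix it at the lowest dependable dose, probably 12–30 µg/mL, which would stretch your supply two- to fivefold. Run every inhibition curve under those conditions, and compare protection at one common time after calcium.

**Before ranking:** Confirm that FPP and calcium are each harmless alone, and exclude compounds that merely chelate calcium. Do not pool the new curves with Tyrode's data. Other buffer ingredients may contribute to the saving, so check both addition orders in saline.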